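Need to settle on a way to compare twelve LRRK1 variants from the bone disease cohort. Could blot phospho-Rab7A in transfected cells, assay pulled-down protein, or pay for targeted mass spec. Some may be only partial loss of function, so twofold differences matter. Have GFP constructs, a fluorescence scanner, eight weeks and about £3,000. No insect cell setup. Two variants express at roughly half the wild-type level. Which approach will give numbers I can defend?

I'd blot phospho-Rab7A in transfected cells. Fluorescent blots can resolve twofold differences within your budget, and avoid activity losses during pull-down.

Use HEK293 cells, with wild-type, kinase-dead and empty vector on every gel, and four to six independent transfections. Measure pSer72 over total Rab7A within the linear range, subtract the kinase-dead background and report percentages of wild-type with confidence intervals.

Titrate wild-type DNA, keeping total DNA constant, so you can compare the two low expressers at matched GFP signal. Simply dividing by GFP assumes a proportional response. Report expression too, since instability could be the defect.

If basal signal is weak, add 100 ng/ml PMA for 30 minutes. Save mass spec for borderline variants, and pull-downs for mechanistic follow-up. Lyse in 1% Triton X-100 for the blots, as it extracts Rab7A well, but in 0.3% CHAPS for pull-downs, because Triton lowers the activity of isolated LRRK1.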